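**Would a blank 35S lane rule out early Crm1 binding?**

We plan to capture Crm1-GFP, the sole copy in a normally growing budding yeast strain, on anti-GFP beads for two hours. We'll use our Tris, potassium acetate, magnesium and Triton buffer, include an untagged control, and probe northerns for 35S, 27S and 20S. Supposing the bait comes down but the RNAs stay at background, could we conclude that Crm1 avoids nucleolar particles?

**Best answer**

Most people would question the tag, but Crm1 is essential, so normal growth shows that your fusion works.

I'd look instead at how long a reversible contact must last outside the cell. Isolation can shed weakly held partners, which then seem never to have been there. A yeast protein visible in granules after mild heat, for instance, can be missing when those granules are spun down, probably because it lets go during lysis.

Your vulnerable contact is between exportin and cargo, and losing it would mimic exclusion from early particles. Since 27S and 20S belong to known cargoes, their absence would make the 35S blank uninformative.

Your buffer, although good for assembly factors, can leave Crm1 without any detectable pre-rRNA. Nobody knows which ingredient matters, so replace the whole formulation. Bind and wash in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. Expect 35S to appear alongside 27S and 20S, without added Ran.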